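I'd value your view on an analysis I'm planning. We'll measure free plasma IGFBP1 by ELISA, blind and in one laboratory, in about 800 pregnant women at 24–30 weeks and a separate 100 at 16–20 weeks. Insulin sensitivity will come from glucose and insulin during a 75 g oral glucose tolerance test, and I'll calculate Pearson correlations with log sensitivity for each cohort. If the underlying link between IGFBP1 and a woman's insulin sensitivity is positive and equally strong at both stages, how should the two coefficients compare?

Both coefficients should be positive and broadly similar, with the one from the 100 women much less precise. The smaller sample doesn't make the expected correlation appreciably weaker, but it does let the estimate wander further in either direction.

To put rough numbers on it, suppose the true correlation is 0.4 at both stages. With 800 women, you would usually observe something between about 0.34 and 0.46. With 100, the corresponding range is about 0.22 to 0.55. So 0.41 in the later cohort and 0.30 or 0.50 in the earlier one would be entirely compatible with an equally strong link. The larger cohort will probably have a far smaller p value, which simply reflects its size.

The thing I'd stop to consider is that Pearson's r depends on the spread of values as well as on the underlying slope, and insulin sensitivity changes as pregnancy advances. Could that separate the coefficients? A shift in the mean does nothing to r, and a proportional fall in sensitivity is just a shift on your log scale. You would need a substantial difference in spread or measurement noise. Even a 20% narrower spread in the predictor, with the same slope and residual scatter, would only take 0.40 to about 0.33, well within the smaller cohort's sampling error. You are also using the same assay, laboratory and glucose challenge, so I see no reason to expect much difference in noise.

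I'd go ahead as planned, show both scatterplots, and report each r with its confidence interval. Compare them using Fisher's z transformation for independent samples. The standard error of the difference is about 0.11 on that scale, so at moderate correlations, the coefficients would need to differ by nearly 0.2 before you had good evidence that the association differs between the cohorts.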